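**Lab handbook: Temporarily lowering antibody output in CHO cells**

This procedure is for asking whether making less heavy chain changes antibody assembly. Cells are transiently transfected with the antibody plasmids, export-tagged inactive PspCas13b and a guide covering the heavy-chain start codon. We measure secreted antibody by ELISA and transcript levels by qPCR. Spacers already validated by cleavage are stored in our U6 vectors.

1. Move the spacer out of U6, whose guides remain mainly nuclear and may block translation poorly.
2. Use the human U1 promoter (about 400 bp) with adenosine at +1 to obtain capped, exported guides.
3. Substitute spacer and direct repeat for the entire snRNA, omitting stem-loop 4 and the Sm site, because the latter drives re-import.
4. Retain about ten native downstream nucleotides and the 3′ box for end processing.
5. Test against U6 with the same protein and separate non-targeting controls, because the evidence comes from human cells.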